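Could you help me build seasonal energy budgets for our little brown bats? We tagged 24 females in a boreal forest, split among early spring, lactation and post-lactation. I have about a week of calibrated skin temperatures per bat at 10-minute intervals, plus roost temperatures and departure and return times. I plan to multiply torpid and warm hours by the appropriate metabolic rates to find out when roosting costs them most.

A quick budget would probably overstate costs in spring and after lactation. Those females can read cold for days, even at departure, so cutoffs based on modal or pre-emergence temperature sink too low. Torpid hours then get charged at the much higher warm rate.

1. Derive each female's cutoff from her entire valid record, taking the 80th percentile less 3°C.
2. Inspect that percentile on her trace before calculating any energy. It should sit among clearly warm values, which requires over roughly a fifth of readings to be warm. Flag cutoffs in the twenties and cold stretches scored as normal.
3. Total runs of at least two readings below the cutoff between final return and emergence, using calendar days when she stays in. Omit days missing over an hour.
4. Apply your rates. For flagged females, torpor hours are lower bounds and costs are probably inflated.
5. Since the rule is physiologically unvalidated, rebuild the budgets with a higher percentile, with other margins and without flagged females. Check seasonal torpor patterns against daily minima, and report whether the cost ranking changes.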